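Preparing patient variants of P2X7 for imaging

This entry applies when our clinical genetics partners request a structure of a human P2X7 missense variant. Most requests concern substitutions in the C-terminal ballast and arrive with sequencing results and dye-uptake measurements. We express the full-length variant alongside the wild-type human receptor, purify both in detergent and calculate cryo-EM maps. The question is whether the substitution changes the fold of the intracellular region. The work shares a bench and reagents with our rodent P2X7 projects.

Extract both human samples with 17 mM cholesteryl hemisuccinate (CHS). The 8 mM used for rodent receptors can erase cytoplasmic density from a human map while leaving the extracellular and transmembrane regions convincing. A harmless variant could then appear to unfold the ballast.

1. Prepare a dedicated detergent stock. Each 50 mL extraction needs 1.02 g dodecyl maltoside (DDM) and 517 mg CHS Tris salt, sonicated until dissolved. Shared 5:1 and 10:1 premixes cannot provide this ratio of about 2:1 by weight.
2. Homogenize each batch of membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, so that detergent can reach the material evenly.
3. Add stock to final concentrations of 40 mM DDM and 17 mM CHS. Use the same stock for both samples, because unequal sterol could imitate a mutation's effect.
4. Mix for 90 minutes, then spin for one hour at 186,000 × g to remove insoluble material, keeping both steps at 4 °C. These are conventional settings.
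5. Carry out affinity purification in Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS. Follow with size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. Neither buffer needs enriching, because the extra sterol is supplied during extraction.
6. Run a gel, since proteolysis could also remove the ballast.
7. Classify early wild-type data in 3D and record the fraction of particles with cytoplasmic density. If intact protein often lacks it, review CHS before interpreting the variant.

Always include the wild-type control. Support for 17 mM is qualitative, and the lowest effective concentration is unknown. Rat and mouse samples do not need the increase, and its usefulness for nanodiscs or other proteins has not been tested.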